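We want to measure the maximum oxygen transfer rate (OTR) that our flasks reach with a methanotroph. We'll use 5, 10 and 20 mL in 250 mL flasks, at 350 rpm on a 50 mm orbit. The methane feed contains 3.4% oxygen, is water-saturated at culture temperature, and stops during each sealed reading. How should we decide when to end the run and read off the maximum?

Evaporation from the smallest fill is the usual concern, but saturated gas takes care of it.

Less obviously, you are seeking a limit set by a small inventory that the process itself consumes. As the inventory shrinks, so does the driving force, and the first sign of slowing can lie far from the final level.

Your inventory is headspace oxygen, which falls during readings and as respiration increases. Stopping at the first bend would underestimate the maximum.

With oxygen this low, OTR eases into its plateau over hours instead of turning sharply, probably partly because of that fall. Allow at least nine hours after the first slowing, treating that as a rough guide, and stop only once every curve has stayed level for several readings. The 5 mL flask should bend last. Average only the level readings, expecting roughly 23, 14 and 8 mmol/L/h from the smallest fill to the largest.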